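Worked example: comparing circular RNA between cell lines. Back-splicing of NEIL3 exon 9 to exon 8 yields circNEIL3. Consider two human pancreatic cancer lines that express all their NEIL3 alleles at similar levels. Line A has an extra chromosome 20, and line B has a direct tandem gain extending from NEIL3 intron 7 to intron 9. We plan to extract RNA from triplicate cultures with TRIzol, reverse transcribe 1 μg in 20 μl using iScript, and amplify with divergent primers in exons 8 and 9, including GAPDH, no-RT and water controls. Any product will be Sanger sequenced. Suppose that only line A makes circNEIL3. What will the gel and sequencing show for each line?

I'll start with what the primers detect, which is any cDNA with exon 9 followed by exon 8. Line A's circle supplies that arrangement, and its extra chromosome 20 is irrelevant because NEIL3 lies on chromosome 4.

In line B, though, the duplicated allele reads exons 7, 8, 9, 8, 9, 10. Ordinary splicing joins the first exon 9 to the second exon 8, putting the same junction into a linear mRNA. Could that transcript be too scarce to see? Nonsense-mediated decay might reduce it, but the allele is expressed comparably to the others, and even a severalfold loss would leave plenty for endpoint PCR. Would the no-RT control warn me? Probably not, since the template is real RNA and the genomic copies are separated by intronic sequence.

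So I expect both lines to give a band of the same size, with identical exon 9 to exon 8 junction sequences, positive GAPDH and clean negative controls. Line B would falsely appear to make circNEIL3. To distinguish them, I would compare RNase R and mock-treated RNA, with a linear digestion control: A's signal should largely survive while B's collapses. Poly(A) selection should instead retain B's signal and deplete A's.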